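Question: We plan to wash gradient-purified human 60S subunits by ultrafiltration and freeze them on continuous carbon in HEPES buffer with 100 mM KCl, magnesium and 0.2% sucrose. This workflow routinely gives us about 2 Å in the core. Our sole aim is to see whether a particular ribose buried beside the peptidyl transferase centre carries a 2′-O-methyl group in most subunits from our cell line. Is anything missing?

Best answer: People will ask whether you can see something as small as a methyl group, but 2 Å locally is sufficient.

The washing did make me pause, because reducing a stabilising solute can leave a complex's exterior vulnerable. In free 60S, low sucrose can disorder peripheral rRNA, probably through surface contact, and this may well happen on your grids. It misleads anyone who reads the missing outer density as biology.

To mislead you, it would have to change or conceal your ribose. But the methyl group is covalently attached, so disturbing outer helices can neither add nor remove it, and it sits in the core that this workflow already resolves.

Run the plan as written. Refine the core, then inspect the density at that 2′ oxygen alongside nearby riboses known to be methylated and unmethylated.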